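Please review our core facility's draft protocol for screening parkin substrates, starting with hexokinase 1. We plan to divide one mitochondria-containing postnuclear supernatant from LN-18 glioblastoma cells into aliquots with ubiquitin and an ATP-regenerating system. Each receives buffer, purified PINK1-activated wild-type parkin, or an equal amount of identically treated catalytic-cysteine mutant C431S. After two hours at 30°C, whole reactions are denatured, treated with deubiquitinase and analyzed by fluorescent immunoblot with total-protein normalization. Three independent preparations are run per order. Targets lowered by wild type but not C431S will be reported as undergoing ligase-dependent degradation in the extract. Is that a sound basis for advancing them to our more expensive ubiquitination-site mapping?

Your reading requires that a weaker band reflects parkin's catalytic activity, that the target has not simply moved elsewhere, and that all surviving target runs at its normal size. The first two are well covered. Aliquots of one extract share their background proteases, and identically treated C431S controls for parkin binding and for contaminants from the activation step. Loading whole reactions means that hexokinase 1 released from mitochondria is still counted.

The third is the job of the deubiquitinase, which returns laddered protein to its parent band once the denaturant is diluted as usual. Even if some conjugate escaped it, that target would be carrying parkin-dependent ubiquitin, which is exactly what you want to map.

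Could wild type instead leave a weaker band because less target was made? In living cells that would be a serious alternative, since two forms of parkin might affect gene expression differently. Here you have removed the nuclei and add purified protein only after dividing the extract. Every tube starts with the same hexokinase 1 and the same mRNA, there is no nuclear transcription to alter, and the reaction is not set up for appreciable translation. A difference after two hours reflects the fate of protein that was already present.

Parkin might still act indirectly, for instance by removing a stabilizing partner, but you claim only ligase dependence in the extract, and mapping will address whether the target itself is modified. The comparison is a sound basis. Run the protocol as drafted and advance the hits.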